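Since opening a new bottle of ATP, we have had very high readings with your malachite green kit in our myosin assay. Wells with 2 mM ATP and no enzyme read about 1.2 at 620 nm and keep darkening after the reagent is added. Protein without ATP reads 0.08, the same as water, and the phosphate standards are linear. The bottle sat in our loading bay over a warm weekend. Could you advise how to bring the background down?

The likeliest cause is free phosphate in the new ATP, since just 1% hydrolysis of 2 mM gives 20 µM. The continued darkening is a second effect, caused by the acidic reagent hydrolysing ATP. Your protein blank and standards show that the kit, water and protein are fine.

To separate the two, read the suspect ATP and another lot immediately after adding reagent, then every few minutes. A high reading within the first couple of minutes indicates existing phosphate, while a sustained climb indicates acid hydrolysis.

- Replace the ATP if it starts high, and mention the warm storage to the supplier. Choose a low-phosphate grade, neutralise the stock to pH 7 and freeze single-use aliquots.
- Reduce ATP to 0.25 to 0.5 mM if that still saturates your myosin, or dilute samples five to tenfold before detection if the signal allows.
- Limit the drift by adding sodium citrate to about 3% final, one to two minutes after the reagent, unless your protocol already includes a stabiliser. Treat standards identically and read at a fixed time.

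Aim for a blank below about 0.3, and subtract a matched no-enzyme control on every plate. If you need millimolar ATP and cannot dilute, an NADH-coupled assay avoids the problem because it measures ADP production continuously.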